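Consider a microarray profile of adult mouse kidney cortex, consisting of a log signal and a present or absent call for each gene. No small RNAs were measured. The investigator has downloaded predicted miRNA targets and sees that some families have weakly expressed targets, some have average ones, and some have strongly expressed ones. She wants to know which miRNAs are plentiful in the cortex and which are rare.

The profile can suggest plentiful miRNAs, but it cannot identify the rarest. Families with raised targets are not detectably scarcer than families with average targets. Probably many in the average group are already too scarce to repress measurably, so further scarcity changes little. Raised sets also tend to have long, GC-poor 3′UTRs and may reflect the genes themselves, although that explanation is unproven.

1. Keep present genes, and group conserved TargetScan predictions by seed family.
2. Retain families with more than 50 expressed targets, using all expressed predicted targets as background.
3. Test log signals for lowering with one-sided Wilcoxon rank sum and Welch tests.
4. Divide each family's number of targets below the background median by the number above it.
5. Shortlist families supported by at least two methods, taking p < 0.1 for the tests and a similar number of top ratios.

Report all remaining families together as showing no detected repression. Agreement with actual miRNA expression is modest, so confirm by RT-PCR, comparing the lowered and raised groups separately with the unshifted group.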